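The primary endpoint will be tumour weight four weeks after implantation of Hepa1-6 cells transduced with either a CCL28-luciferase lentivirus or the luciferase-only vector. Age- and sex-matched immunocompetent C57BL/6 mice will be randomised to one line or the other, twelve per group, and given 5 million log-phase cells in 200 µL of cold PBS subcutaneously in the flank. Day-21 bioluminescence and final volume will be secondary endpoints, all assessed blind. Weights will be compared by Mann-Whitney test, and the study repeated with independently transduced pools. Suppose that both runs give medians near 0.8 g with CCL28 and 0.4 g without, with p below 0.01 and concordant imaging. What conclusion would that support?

The main thing I would weigh is that Hepa1-6 is immunogenic in C57BL/6 mice. It originated in the related C57L strain, and luciferase adds a foreign antigen, so tumours can stall or regress. Both arms share that background, which makes the comparison fair, although a larger tumour at four weeks could reflect slower immune clearance as well as faster growth. Either would be a real effect of CCL28 in this model.

A related possibility is that the two constructs express different amounts of luciferase, a difference that independently transduced pools would reproduce. To explain your result, the control would need enough extra antigen to halve tumour weight. That seems unlikely when both lines carry the same reporter on an already immunogenic background, and concordant imaging argues against the CCL28 tumours simply having lost it. Measuring light output per cell when you confirm CCL28 secretion would reveal any large imbalance. Chance differences between pools are already well addressed by your repeat.

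Because CCL28 is a chemokine, recruited leukocytes or fluid could also add weight without adding cancer cells. They would have to supply about 0.4 g, half of the larger tumour, to account for the whole difference. They also make no luciferase, so the higher bioluminescence supports a greater burden of viable tumour cells.

You could therefore conclude that CCL28 overexpression reproducibly increases subcutaneous Hepa1-6 tumour burden in immunocompetent C57BL/6 mice, roughly doubling median weight at four weeks. The experiment would not identify the mechanism, or show that endogenous CCL28 is required or acts similarly in the liver. Recruitment of regulatory T cells through CCR10 is a reasonable next hypothesis, which you could test by profiling infiltrates and depleting those cells or blocking the receptor, alongside comparing growth in culture and in immunodeficient hosts.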